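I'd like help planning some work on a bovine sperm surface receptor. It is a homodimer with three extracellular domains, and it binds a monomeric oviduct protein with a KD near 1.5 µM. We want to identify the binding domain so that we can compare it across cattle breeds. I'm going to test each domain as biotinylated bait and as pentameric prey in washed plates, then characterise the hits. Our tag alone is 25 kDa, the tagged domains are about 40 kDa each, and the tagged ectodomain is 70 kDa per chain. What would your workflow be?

Carry the plate-negative domains into surface plasmon resonance (SPR) along with any hits. A single domain from a homodimeric receptor can give nothing as bait or prey, yet bind with roughly the whole ectodomain's affinity when attached to a chip. The evidence comes from just one receptor, but it is reason enough to test yours before discarding a domain, building dimers or deciding that the site is shared between domains.

1. Equilibrate a streptavidin chip in HBS-EP at 37°C. Immobilise all the receptor constructs, including the intact one, so that you compare them in the same orientation.
2. Capture about 150 response units (RU) of biotinylated tag in the reference cell.
3. Load the other cells according to target capture = reference capture × construct mass / reference mass. That means about 240 RU for each domain and 420 RU for the ectodomain. If you need a second chip, repeat the reference and ectodomain on it.
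4. Gel-filter the oviduct protein immediately before the run to remove aggregates, and prepare dilutions from about 0.15 to 15 µM.
5. Inject at 20 µl/min until each response levels off.
6. Regenerate between cycles. Try a pulse of 2 M NaCl first, and confirm that it suits your proteins by seeing that the baseline returns and duplicate injections superimpose.
7. Subtract the reference and fit the plateaus to R = Rmax × C / (KD + C). Here C is the oviduct protein concentration, Rmax the response at saturation and KD the dissociation constant.

Look at the ectodomain first, and correct the assay if it does not bind. If it binds but no domain does, capture the domains more densely and assess their folding, and only afterwards make adjacent pairs or forced dimers. While you wait for instrument time, record blanks as "binding not detected in the plate assay" and keep them as candidates.

If a domain binds saturably with a KD close to the ectodomain's, assign the main site to it regardless of its plate result, and use it for your breed comparison.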